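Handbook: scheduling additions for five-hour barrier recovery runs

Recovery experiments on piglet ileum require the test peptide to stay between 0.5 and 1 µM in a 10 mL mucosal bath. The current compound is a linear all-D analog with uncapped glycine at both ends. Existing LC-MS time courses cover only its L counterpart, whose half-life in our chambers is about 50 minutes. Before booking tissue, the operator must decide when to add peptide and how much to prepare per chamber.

1. Read the terminal chemistry first. Glycine cannot be made D, and an exposed one can be cleaved despite neighboring D-residues. A single dose could therefore leave the tissue below target for most of the run. Do not use the estimate below for cyclic or capped compounds, or those with D-residues at both ends, which may be much more durable.

2. Assign twice the L half-life, here 100 minutes. This choice drives the whole schedule. It is based on little evidence and not every lab sees the same behavior, so step 6 is required.

3. Predict survival with 2^(−t/half-life), starting at dosing. One dose leaves about 12% at five hours. Allow for half-lives of 50 and 200 minutes, which leave about 2% and 35%, because tissue condition and area per volume alter the rate.

4. Begin with 10 nmol and add 5 nmol after each half-life, when the bath reaches its lower limit. Additions at 100 and 200 minutes bring the total to 20 nmol. Prepare at least 35 nmol to cover the faster case.

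5. Calibrate from 10 nM to above 1 µM, and verify sensitivity in quenched samples so that rapid loss remains measurable. Include fragments lacking either glycine or both, since the analog may favor a different product from its counterpart.

6. Test a single dose, sampling at 0, 25, 50, 100, 150 and 200 minutes. Fit ln(concentration) against time, inspect for curvature, and reset the interval to −0.693/slope if the line holds. Check that fragments accumulate, because a falling parent signal could also mean binding or uptake.

7. Assay the leading fragments together with the parent, because repeated additions can build them up. A large excess can oppose the parent's action, but the effect at bath levels is uncertain, so include the concentrations you actually find.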